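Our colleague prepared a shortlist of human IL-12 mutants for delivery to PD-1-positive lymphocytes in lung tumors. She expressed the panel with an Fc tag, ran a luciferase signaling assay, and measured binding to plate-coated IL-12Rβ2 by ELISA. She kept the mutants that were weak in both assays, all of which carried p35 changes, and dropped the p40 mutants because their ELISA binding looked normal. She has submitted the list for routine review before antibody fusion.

The filter may have discarded the best candidates. An IL-12Rβ2 ELISA misses defects in p40 binding to IL-12Rβ1, the contact thought to capture IL-12 on cells. Antibody anchoring can replace that contact. Her shortlisted proteins probably retain it, and a mutant that already sits on the cell gains little from being held there again.

She should restore the p40 mutants and rank the whole panel by flow cytometry on cells displaying both chains. Anti-Fc detection across roughly 10 pM to 1 µM will do, with saturating wild type as the reference and receptor-negative cells as background. Activated T cells should confirm the ranking. The new shortlist should require a major loss of cell binding together with residual signaling at high concentration.

She should then measure EC50(irrelevant-antibody fusion) / EC50(anti-PD-1 fusion), looking for a high value on PD-1-positive reporters and about one on negative reporters. This advice has a small evidence base and may not cover mild p35 changes. Carrying one original pick through the comparison would check it in her system.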